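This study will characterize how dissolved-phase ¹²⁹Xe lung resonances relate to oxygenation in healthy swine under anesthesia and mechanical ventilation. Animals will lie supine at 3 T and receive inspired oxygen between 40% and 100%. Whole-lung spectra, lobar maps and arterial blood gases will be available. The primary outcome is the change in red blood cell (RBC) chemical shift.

The customary first choice would be to relate shift to saturation through the human blood curve. We will not use it. That curve rises with oxygenation, whereas the swine shift falls, losing about 2 ppm across our range while arterial saturation remains near 100%. Our predictor will be measured arterial oxygen pressure (PaO₂).

1. Each animal will be scanned at 40%, 100% and again 40% oxygen, at constant inflation and before any contrast. The order matters because the mechanism is unknown, and contributions from anesthesia duration or residual gadolinium have not been excluded.

2. The first two scans will each follow a 20-minute wait. PaO₂ will be measured before every scan and must be back at baseline before the third.

3. Gas and RBC peaks will be fitted as Lorentzians and the membrane peak as a Voigt line, initialized from our own averaged spectrum.

4. We will report gas-referenced shifts and the separation, calculated as RBC shift minus membrane shift, which is immune to reference drift.

5. Planning values for the RBC peak are about 209 ppm near 180 mmHg and 207 ppm near 390 mmHg. We expect the whole-lung membrane peak to hold near 197 ppm and the RBC-to-membrane signal ratio to gain about a fifth.

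6. Regions will be compared only with their counterparts, because lobes differ in shift. Posterior predominance of the narrowing is only hinted at and will be exploratory. The RBC fall itself has no clear lobar dependence.

7. Any comparison not testing oxygen will use matched inspired oxygen.

The separation determines what follows. If it stays constant although PaO₂ rises, we will examine regional maps and set the planning values aside. If it narrows and remains narrow after PaO₂ recovers, we will investigate elapsed time and lung changes. If it narrows and recovers, we will fit our own calibration against PaO₂, with intermediate oxygen levels in random order to test for curvature.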